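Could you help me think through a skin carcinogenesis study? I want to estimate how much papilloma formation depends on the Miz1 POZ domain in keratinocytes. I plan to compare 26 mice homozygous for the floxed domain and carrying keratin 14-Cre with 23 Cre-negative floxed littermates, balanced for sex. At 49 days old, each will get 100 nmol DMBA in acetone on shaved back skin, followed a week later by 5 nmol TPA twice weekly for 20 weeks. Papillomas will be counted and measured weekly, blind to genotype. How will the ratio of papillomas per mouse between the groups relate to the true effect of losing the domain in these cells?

The ratio should be a fair estimate of the effect of losing the domain in keratinocytes, within the sampling error of your group sizes.

Papillomas could arise from cells that escaped Cre, which would pull the ratio towards one. However, keratin 14-Cre acts from embryonic life and recombines nearly all basal and follicular keratinocytes well before day 49. If roughly 5% escaped, a true ratio of 0.30 would read as about 0.34, well within your noise. Escapers would dominate only if deletion almost abolished tumours, and you would still see that strong dependence. Littermate controls, balanced sexes and blind counts make the comparison sound, so report the ratio with a negative binomial confidence interval.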